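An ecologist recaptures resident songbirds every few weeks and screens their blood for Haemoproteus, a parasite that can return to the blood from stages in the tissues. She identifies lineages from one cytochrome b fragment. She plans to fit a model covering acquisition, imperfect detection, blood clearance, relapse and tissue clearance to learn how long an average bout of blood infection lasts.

**1. Is her estimate equally likely to be too high or too low?**

Too low is the greater concern. Relapses share the original lineage, so the model can break one long bout into several short ones. In vivax malaria simulations, this shortens both estimated duration and time to relapse. Narrow credible intervals offer no protection.

**2. How can she tell whether this happens in her birds?**

The evidence concerns one model family with constant relapse rates and detectability, whereas bird relapses are often seasonal. She should simulate her capture schedule with varied durations, distribution shapes, detectabilities and relapse patterns, including bouts several times her estimate. She should then refit with the same priors and plot estimated against true means. Any truth giving an answer like hers remains possible.

**3. What should she report if long bouts come back short?**

She should give her estimate as a probable lower bound on mean detectable duration, adding that the real mean may be much longer than her interval suggests and that relapse frequency is probably overstated. No standard multiplier repairs it.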